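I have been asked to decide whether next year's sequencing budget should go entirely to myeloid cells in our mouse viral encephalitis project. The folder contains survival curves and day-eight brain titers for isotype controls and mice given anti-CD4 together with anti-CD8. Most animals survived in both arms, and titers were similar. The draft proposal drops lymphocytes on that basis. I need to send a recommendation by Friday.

I can't drop T cells yet. An unbalanced response can be more harmful than none, so these curves could conceal deaths caused by losing either subset alone. That pattern is absent in several models, and I need to test ours.

I'll request concurrent isotype, anti-CD4, anti-CD8, and combined arms, sized for the single depletions, with log-rank comparisons against control at 0.05/3. Day eight could miss delayed clearance, so I'll add daily weights and week-three brain virus in survivors. T cells stay in the budget unless confidence intervals for all three depletions exclude worthwhile effects on survival, recovery, and clearance.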